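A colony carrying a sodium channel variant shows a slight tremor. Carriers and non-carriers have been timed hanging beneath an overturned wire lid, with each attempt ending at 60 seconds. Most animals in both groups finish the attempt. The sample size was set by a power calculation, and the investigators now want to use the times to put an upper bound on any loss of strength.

Let S be a mouse's strength and D the demand of its chosen posture. As a sketch, recorded time is T = min(60, f(S/D)), where f is increasing.

1. A lid lets the mouse lower D by stopping, hooking its hind paws and wrapping its tail.
2. If S and D fall proportionally, T is unchanged. The cap erases further differences. Thus no precision in T bounds the loss of S.
3. We must therefore observe what sets D, by filming and scoring movement, hooks and wraps.
4. We must also restrict the choice of posture. A 3 mm metal rod, spanning about 90 cm between posts roughly 60 cm above padding, makes mice hoist their hindquarters to travel. Record lifting, travel and fall time in three 60-second trials.
5. Escape shortens time without indicating weakness, so reaching a post is success.
6. Learning and variance may differ by genotype, so apply Welch's test per trial, or censor successes at 60 seconds when common.

The premise rests on qualitative observations of one line, so check it against your videos. Rod performance also involves coordination and trunk control, and cannot isolate S.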